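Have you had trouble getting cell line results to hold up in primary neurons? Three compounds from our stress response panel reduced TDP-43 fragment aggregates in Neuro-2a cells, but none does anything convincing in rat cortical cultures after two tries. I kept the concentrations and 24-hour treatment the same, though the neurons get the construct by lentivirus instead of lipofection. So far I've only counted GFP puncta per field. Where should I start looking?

Start with the Neuro-2a result, because lipofection gives very high expression, and compounds can reduce puncta simply by lowering expression or killing cells. Counts per field cannot distinguish either from clearance.

1. Reanalyse both sets of images for cell number, GFP intensity and the fraction of GFP-positive cells with puncta. Then confirm the hits in lentivirally transduced Neuro-2a, blotting soluble and insoluble fragment.

2. If they hold, suspect timing or dose, since neurons cannot dilute aggregates by dividing. Try a tenth to three times your concentration for three to five days, starting before puncta appear, and score MAP2-positive cells.

3. Check a target of each compound by staining, because neurons often mount weak Nrf2 and heat shock responses. If nothing is induced at tolerated doses, prioritise another mechanism.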